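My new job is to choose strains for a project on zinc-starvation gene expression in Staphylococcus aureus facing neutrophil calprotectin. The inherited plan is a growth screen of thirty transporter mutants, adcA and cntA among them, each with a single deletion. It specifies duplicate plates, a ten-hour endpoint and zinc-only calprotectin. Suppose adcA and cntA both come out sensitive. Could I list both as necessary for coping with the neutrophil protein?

I'd be choosing with an edited reagent and applying the choice to the intact one. That works if the edit merely drops an irrelevant effect. But when a reagent stops removing something, the cells have to live with it, and if it compromises one of two overlapping pathways, the other suddenly looks essential.

What stops being removed here? Manganese and ferrous iron. They probably hinder zinc delivery by staphylopine, the Cnt metallophore, although the interference hasn't been shown directly. That leaves my two hits on unequal footing. Cnt mutants are sensitive to native protein too, whereas an adcA defect can be peculiar to the zinc-only form. I might spend the sequencing budget explaining a growth defect that doesn't exist under the project's conditions.

I couldn't list both on that evidence. Each site variant makes its own metal environment, and hits from the zinc-only one aren't simply a tidier subset of the native hits. I'll change the screen to wild-type protein, first finding doses that take the parent from unaffected to strongly inhibited. With R as treated over untreated density after blank subtraction, I'll select on 1 − R(mutant)/R(parent) at each dose. If adcA drops off the list, I'll test an adcA cntA double mutant, and record AdcA as overlapping with Cnt if the double does worse than either single.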